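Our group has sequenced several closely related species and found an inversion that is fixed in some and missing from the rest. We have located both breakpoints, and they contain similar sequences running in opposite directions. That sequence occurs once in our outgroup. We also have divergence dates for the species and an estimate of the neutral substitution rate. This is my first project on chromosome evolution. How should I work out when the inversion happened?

Most people would first calculate T = K/(2r), using corrected divergence K between the copies and the per-lineage neutral rate r. That dates the duplication, which coincides with the inversion if staggered breaks produced both. However, inversions also break between older tandem copies and carry one away reversed, too often for parsimony to decide. Your outgroup cannot exclude a tandem duplication after its own split.

Begin instead with your species dates. The inversion falls between the carriers' last common ancestor and their divergence from the nearest noncarriers, although ancestral polymorphism can make it older.

Next, align both ends with the uninverted arrangement. Shared intergenic sequence and partial genes point to staggered breaks, whereas two whole genes suggest prior duplication. Test this with a gene family tree and look for adjacent copies in close noncarriers.

Then calculate T from noncoding sequence, or synonymous sites for intact genes, avoiding transposons. Accept it for the inversion if structure and interval both agree. Otherwise report the interval, with T as an approximate maximum that assumes no gene conversion after inversion.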